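A Chlamydia researcher would naturally assume that tryptophan-free medium, having stalled growth and induced starvation genes, will reveal any starvation response. Yet a gene that loses its downstream transcript under harsher treatment can remain unaffected, probably because that response requires more severe depletion.

More generally, a treatment's success in one test doesn't establish that it is strong enough for another.

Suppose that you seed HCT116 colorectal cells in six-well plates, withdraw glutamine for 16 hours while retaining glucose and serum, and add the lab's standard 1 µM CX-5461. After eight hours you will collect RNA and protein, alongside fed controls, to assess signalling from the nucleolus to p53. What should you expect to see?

This design reuses a strength established in different circumstances, and any system whose threshold lies higher will give only background. The standard dose is your tryptophan-free medium, and the responding fed controls offer the same false comfort as the starvation genes. The analogy can't say whether glutamine matters, but it is known to, for unresolved reasons. Expect little p53 induction in deprived cells, which is easily misread as severed signalling.

Without glutamine, 1 µM can fail even to lower pre-rRNA, and p53 stays flat despite continued synthesis of the MDM2 inhibitors uL5 and uL18. About 10 µM can restore both responses.

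1. Include vehicle, 1 and 10 µM in both media, with intermediate doses if possible.
2. Measure pre-rRNA and p53 relative to each medium's vehicle.
3. Adopt the lowest dose that changes both.
4. Suspect a downstream block only if pre-rRNA falls alone.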